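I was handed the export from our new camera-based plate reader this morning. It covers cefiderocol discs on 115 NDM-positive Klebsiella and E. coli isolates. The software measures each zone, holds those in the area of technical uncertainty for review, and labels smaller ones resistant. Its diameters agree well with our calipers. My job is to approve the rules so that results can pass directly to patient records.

A hasty approval would release resistant reports for isolates that may well be susceptible. Agreement with calipers only tells me that the camera measures correctly. In these organisms the zone itself can mislead, even below the uncertain range, probably because of borderline minimum inhibitory concentrations (MICs), disc brand and iron availability in the agar.

So I need to widen the hold rule. Only susceptible zones outside the uncertain range will be released automatically. Everything else will stay pending until we have a microdilution MIC in iron-depleted, cation-adjusted Mueller-Hinton broth. I will call ≤2 mg/L susceptible and higher values resistant, after checking the current table.

Could I relax that later? The evidence covers few disc and agar products, so I should test ours against broth in all three zone bands. I would want at least 90% category agreement, with no more than 3% of MIC-susceptible isolates called resistant. A reference laboratory should look at some mismatches. If the rule holds most plates anyway, we may as well begin with broth.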